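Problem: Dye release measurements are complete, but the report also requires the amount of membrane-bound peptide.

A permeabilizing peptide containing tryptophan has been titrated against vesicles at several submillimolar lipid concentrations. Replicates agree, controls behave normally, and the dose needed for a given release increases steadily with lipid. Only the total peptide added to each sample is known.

Cause: Leakage reports dye escape, which involves steps beyond binding. Fitting equal-leakage doses against lipid therefore yields apparent partition coefficients, which may exceed tryptophan-derived values severalfold despite excellent linearity. The generality of this gap is untested, so no standard correction exists.

Remedy: Determine free peptide spectroscopically.

1. Reproduce the undiluted incubations without dye, matching buffer, temperature and duration. Cover both concentration ranges, since partitioning can change non-monotonically with peptide and lipid.
2. Collect stirred emission spectra with 280 nm excitation, and remove the vesicle background.
3. Fit a lipid-free peptide standard with one log-normal band.
4. Fit samples with that band, changing only its amplitude, plus an unconstrained log-normal bound band.
5. Calculate free peptide as F = standard concentration × (sample free amplitude/standard amplitude).
6. Obtain bound peptide per lipid as (P − F)/L, where P and L are total peptide and lipid.

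Verification: The result must fall between zero and P/L, and the bound band should be blue-shifted. Use dynamic light scattering to look for aggregation.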